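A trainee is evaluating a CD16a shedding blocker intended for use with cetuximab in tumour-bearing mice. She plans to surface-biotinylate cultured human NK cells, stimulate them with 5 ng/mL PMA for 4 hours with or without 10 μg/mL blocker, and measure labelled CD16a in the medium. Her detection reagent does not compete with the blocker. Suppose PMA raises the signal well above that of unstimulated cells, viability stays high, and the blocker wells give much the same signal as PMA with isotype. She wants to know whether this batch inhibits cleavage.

Question 1. When can a disappointing CD16a result wrongly condemn a blocker, and does that apply here?

It can happen when activity is judged by staining tumour cell suspensions. In Fcγ receptor-humanised mice with subcutaneous tumours, a blocker combined with an opsonising antibody can preserve CD16a on blood NK cells while lowering it on tumour NK cells and macrophages, and still inhibit growth. Surface staining reflects synthesis, internalisation, cleavage and the cells present, so it cannot settle whether shedding continues.

The trainee, however, is measuring labelled receptor released by cultured cells. Her assay has no tumour or tissue digestion, and it does not infer cleavage from what remains on the surface. It is a direct test, and the ordinary reading applies.

Question 2. How should she work through the data?

She should first subtract the medium-only background and confirm that PMA increases release over unstimulated cells, which shows that there is cleavage to inhibit. She should then check that cell numbers and viability are comparable, and that the blocker does not interfere with detection. Finally, she should compare PMA plus blocker with PMA plus isotype across replicate wells.

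To express this as percentage inhibition, she subtracts the blocker signal from the isotype signal, divides by the difference between the isotype and unstimulated signals, and multiplies by 100. An effective blocker reduces release and gives a clearly positive value. Similar signals in the two stimulated conditions give a value near zero.

Question 3. What should she conclude from the supposed result?

The stimulus worked, the cells stayed healthy, and labelled CD16a reached the medium despite the blocker. Blood staining from mice is not needed to interpret that, because her question concerns cleavage in these wells. Provided the replicates agree, she should conclude that this batch does not detectably inhibit PMA-induced cleavage at 10 μg/mL, and hold it back from the animal work.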